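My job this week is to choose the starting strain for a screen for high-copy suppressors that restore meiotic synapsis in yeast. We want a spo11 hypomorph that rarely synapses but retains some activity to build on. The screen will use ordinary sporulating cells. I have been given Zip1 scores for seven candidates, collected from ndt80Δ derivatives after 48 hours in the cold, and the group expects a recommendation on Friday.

I cannot choose from this table alone. A long arrest can make a normally severe allele look nearly healthy while barely helping another, so I might discard exactly the weak but rescuable strain we need.

I will ask for time to rescore the candidates as NDT80 diploids at the screening temperature, each harvested at its own prophase peak. I will select at least 100 nuclei by Red1 and count those with two or more Zip1 lines. That fraction will set our baseline. The arrested scores tell me only which candidates can synapse given extra time.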